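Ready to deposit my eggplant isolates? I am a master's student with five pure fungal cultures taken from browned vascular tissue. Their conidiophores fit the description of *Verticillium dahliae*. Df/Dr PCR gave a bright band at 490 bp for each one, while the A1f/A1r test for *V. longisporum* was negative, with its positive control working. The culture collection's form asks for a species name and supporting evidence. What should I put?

Sequence each culture's ITS with ITS1/ITS4 before filling in the name. Your tests leave *Gibellulopsis nigrescens* open: it looks much the same, can give that 490 bp band, and is not excluded by a negative A1 result. *V. isaacii* can also pass Df/Dr. Make a bootstrapped tree from an evenly trimmed alignment of your reads, trusted sequences of the ten *Verticillium* species, and *G. nigrescens* as the root. Cultures clustering with *V. dahliae* can be deposited under that name, citing the tree and your A1 result. Without sequence, write "presumptive".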